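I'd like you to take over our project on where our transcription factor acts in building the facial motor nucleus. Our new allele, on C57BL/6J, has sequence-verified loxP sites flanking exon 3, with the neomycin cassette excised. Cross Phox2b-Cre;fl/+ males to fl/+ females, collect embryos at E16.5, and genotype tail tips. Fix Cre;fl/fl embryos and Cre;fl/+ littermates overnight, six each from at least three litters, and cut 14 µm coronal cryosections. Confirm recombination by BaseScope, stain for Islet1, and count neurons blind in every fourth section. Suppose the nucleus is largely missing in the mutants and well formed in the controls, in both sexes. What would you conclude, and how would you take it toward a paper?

The tempting reading is that the factor acts within Phox2b-lineage cells, so I want to trace what a future facial motor neuron encounters in each embryo. In a mutant, it and all its neighbors carry two engineered alleles from fertilization, well before Cre appears. In a control, every cell retains one untouched allele. The groups therefore differ throughout the body as well as within the Cre lineage.

If a loxP site disrupts an intronic enhancer or splicing, fl/fl embryos could lack the nucleus without Cre, perhaps through faulty patterning of the surrounding hindbrain. Removing neomycin makes this less likely, but sequence verification cannot show that a new allele works normally. BaseScope confirms exon loss without showing that it caused the defect. Cre toxicity worries me less, since the controls carry Cre and form a good nucleus.

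The neuron is then born in rhombomere 4 around E10 and migrates to rhombomere 6 over the next few days. By E16.5, it could have died, stalled along the route, changed identity and lost Islet1, or never been generated. Each would leave the usual site empty. Sampling every fourth section, by contrast, is unlikely to miss a structure this large.

I would conclude for now that the genotype disrupts formation or maintenance of the nucleus, with the site of action unproven, and make two additions. First, examine Cre-negative fl/fl littermates, expected in one eighth of embryos from this cross, genotyping for the deleted allele too so that germline recombination cannot confuse the comparison. Second, follow the cells from E10.5 to E14.5 across rhombomeres 4–6 with Islet1, Phox2b and cleaved caspase-3. If those littermates are normal, I would build the paper around a requirement in the Phox2b lineage and the step that fails. I think that outcome is likely, but an impaired floxed allele remains a real risk to the central claim.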